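# A FAK inhibitor can raise ERK phosphorylation

When you use a kinase inhibitor to test FAK–ERK signaling in a day-long migration assay, allow for phospho-ERK rising above baseline. In subconfluent Caco-2 cells on collagen I in 10% serum, the FAK inhibitor PF-573228 at 10 µM raises phospho-ERK by nearly half at one hour and roughly doubles it at 24 hours, when FAK phosphorylation at Y397 (pY397) is down. The same dose slows wound closure in confluent Caco-2 monolayers. If you expect phospho-ERK only to fall or hold steady, you could dismiss a working inhibitor, or take slower closure as evidence that ERK was suppressed.

One possible explanation is that inhibiting FAK relieves negative feedback on ERK. Another is that the drug acts on a second target at this dose.

Whichever is right, judge FAK inhibition by pY397 and measure the ERK response directly. Blot phosphorylated and total forms of both kinases at about one hour and at your endpoint, against time-matched vehicle controls. Use the dose, cell density and serum of your migration assay.

If pY397 falls and phospho-ERK rises, the drug is still inhibiting FAK. Before attributing that rise to FAK inhibition, test it with a dose series and an unrelated FAK inhibitor or knockdown. If pY397 falls and phospho-ERK holds steady, ERK may be buffered, independent of FAK, or changing too little to detect at those times. If pY397 does not fall, confirm inhibition before interpreting ERK.

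Results differ between labs, so check the direction in your own cells. FAK inhibitors raise phospho-ERK in some other systems, but lower it or leave it unchanged in others. In H1688 lung cancer cells, the same drug at the same dose lowers phospho-ERK and also slows closure. Cell type is a possible reason for the difference but not an established one, and running both lines side by side would settle it. Even in Caco-2 cells, don't assume that the rise carries over to wounded confluent monolayers, serum-free medium, lower doses or other FAK inhibitors.

The usual expectations still hold for the drug's target and for wound closure in Caco-2 cells: at 24 hours, pY397 is lower and less of the wound has closed. If those are your only questions, endpoint measurements are enough. Where your blots show both pY397 and phospho-ERK falling, the usual pathway prediction holds at the times sampled.

If your conclusion depends on what ERK does under a FAK inhibitor, treat a rise as a real possibility, and measure the direction early and late before interpreting the migration result.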